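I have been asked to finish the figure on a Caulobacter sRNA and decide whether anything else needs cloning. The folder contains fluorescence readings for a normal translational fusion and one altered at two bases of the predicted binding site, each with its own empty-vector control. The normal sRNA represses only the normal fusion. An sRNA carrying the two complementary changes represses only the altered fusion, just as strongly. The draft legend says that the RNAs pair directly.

Is one altered site enough here? I would worry if the matched mutants had failed to restore repression, or if the normal sRNA had kept repressing the altered fusion. Either can happen when the same sRNA segment uses a second site that nobody repaired. I would then search for further matches and compensate them individually and in combination.

These readings show a full reciprocal switch, however. Changing this one site both removes the response to normal sRNA and gives the mutant sRNA its full effect. There is no missing rescue or leftover repression for another site to explain, so the usual interpretation holds.

I will divide each fusion's empty-vector fluorescence by its fluorescence with each sRNA and plot the four ratios, showing the independent cultures. I will also show the two baselines, since leader edits can change expression on their own. A drawing of the duplex will mark the substituted positions.

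The legend can keep its claim of direct pairing, and I will reply that no more cloning is needed.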